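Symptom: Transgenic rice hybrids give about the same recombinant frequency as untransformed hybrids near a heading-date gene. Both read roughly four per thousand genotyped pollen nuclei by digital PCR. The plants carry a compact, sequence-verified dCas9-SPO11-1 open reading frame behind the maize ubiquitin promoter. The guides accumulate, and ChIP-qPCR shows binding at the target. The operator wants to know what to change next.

Check whether the SPO11-1 insert is cDNA. If so, replace it with the intron-containing gene, because binding does not prove activity and the intronless fusion is unlikely to work. Require restored seed set in spo11-1 null plants, using dCas9 alone as the negative control.

Next, rerun both hybrids beside a mixture of their parents' pollen. Expect a few false recombinants per thousand, enough to mask an increase. Calculate fold change from the rates as (transgenic − mixture)/(untransformed − mixture).

Even functional fusions have an uneven record across laboratories, so verify any gain in the next generation.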